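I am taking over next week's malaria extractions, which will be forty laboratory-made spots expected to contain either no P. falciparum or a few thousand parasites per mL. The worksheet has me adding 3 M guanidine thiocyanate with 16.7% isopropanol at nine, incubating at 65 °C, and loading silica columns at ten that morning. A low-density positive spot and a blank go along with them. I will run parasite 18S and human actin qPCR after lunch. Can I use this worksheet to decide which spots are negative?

My first thought is to check how long the punches stay hot. When sparse P. falciparum spots sit overnight at 65 °C in this buffer, parasite DNA becomes undetectable even though actin looks better than ever. But nine to ten is one hour, followed directly by purification, and that gives a clear 18S signal at these densities. Whatever causes the overnight loss, this schedule avoids it. I have no reason to add a comparison of incubation times.

So I will measure out the buffer as written, start the samples and both controls together, and have the columns ready by ten. After qPCR, I will confirm that the blank is clean and the low-density spot has amplified. With those in order, a sample with clear 18S is positive, and one with actin alone is reported as parasite DNA not detected. A sample with neither signal gets extracted again, and a failed batch control means repeating the affected work. The worksheet is sound, and I will follow it unchanged.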